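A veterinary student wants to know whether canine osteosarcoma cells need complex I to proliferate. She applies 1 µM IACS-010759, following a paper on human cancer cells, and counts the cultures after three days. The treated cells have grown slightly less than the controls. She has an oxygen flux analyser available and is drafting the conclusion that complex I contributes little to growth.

Such counts can arise either when cells tolerate complete inhibition or when the drug inhibits only part of their complex I.

**1. Why is her conclusion premature?**

The dose needed for full blockade can differ severalfold or more between models, and the shift depends on the compound. A partial block can slow growth too. Evidence for species differences comes from few lines, so she must measure the requirement in her dog cells.

**2. How should she choose the concentration?**

She should record oxygen consumption across doses extending well above 1 µM, adding oligomycin, separately optimized FCCP, and finally rotenone with antimycin A. After subtracting the final rate from each FCCP rate, she divides treated by vehicle. The lowest dose giving a ratio near zero is her working dose. Basal respiration can vanish before this point.

**3. Would a much higher dose be nonspecific?**

Its size cannot tell her. She should expose isogenic complex I knockouts to it for 72 hours with pyruvate and uridine. Slower growth than in vehicle-treated knockouts reveals off-target activity.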